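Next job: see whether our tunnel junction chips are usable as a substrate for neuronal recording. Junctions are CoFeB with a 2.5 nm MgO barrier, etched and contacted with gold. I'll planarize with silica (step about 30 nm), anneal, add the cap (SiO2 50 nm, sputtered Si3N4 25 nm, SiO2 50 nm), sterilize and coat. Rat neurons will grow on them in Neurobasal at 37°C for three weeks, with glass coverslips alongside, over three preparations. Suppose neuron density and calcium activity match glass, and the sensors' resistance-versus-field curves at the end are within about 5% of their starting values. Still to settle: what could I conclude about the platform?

A neuron settling on your chip meets an adhesion coating on silica, much as it does on a coverslip. The junction is buried beneath 125 nm of dielectric, and a roughly 30 nm step is tiny beside a cell body. Over the following weeks, the neuron experiences the same medium, feeds and brief cooling during transfers as its neighbours on glass. It would notice the device mainly if something leaked out, such as cobalt ions. Comparable density and calcium activity would argue against exposure large enough to matter, since the cells must both survive and remain active when imaged.

The junction, meanwhile, spends every minute beneath warm saline, and a pinhole could admit enough to corrode CoFeB or hydrate MgO. Sputtered films can have such defects, but planarization reduces weak spots at edges, the nitride is a good barrier to water and ions, and three layers make a continuous pinhole less likely. Your final measurement also tests this directly. Tunnelling resistance depends exponentially on barrier thickness, and the electrodes are extremely thin, so appreciable attack should cause a large resistance shift, lost magnetoresistance or outright failure. Curves within about 5% make consequential corrosion unlikely in the sensors measured.

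You could conclude that the capped chips support rat neurons as well as glass does by these measures, and that the sensors retain their field response after three weeks in culture, across three preparations. That makes them a usable substrate on which to attempt recording. It would not yet show that they can detect neuronal magnetic fields, which are roughly nanotesla or smaller even close to a cell and far below a typical field sweep. The next step is to measure the noise floor in medium, under operating bias and at action-potential bandwidth, with a small calibrated field.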